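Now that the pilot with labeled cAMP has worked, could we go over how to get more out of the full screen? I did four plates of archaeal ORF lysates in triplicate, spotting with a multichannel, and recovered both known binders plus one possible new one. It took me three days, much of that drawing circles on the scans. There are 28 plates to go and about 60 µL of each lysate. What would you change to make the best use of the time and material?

Screen the remaining plates once each and save triplicates for the hits, provided your known binders stood out in every individual pilot replicate. If they didn't, use duplicates. Put a known binder and empty-vector wells on every plate.

Stop drawing circles by hand. Spot through a fixed guide, or borrow a 96-pin tool, and measure with a reusable grid of inner and outer circles in Fiji. Check it against your pilot scans first.

Use about 10 µL of lysate per reaction and aliquot the rest at the first thaw. Score against each plate's median, then retest the top few percent, plus your new candidate, with and without 100 to 500 µM unlabeled cAMP. Sequence and purify those that are competed.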